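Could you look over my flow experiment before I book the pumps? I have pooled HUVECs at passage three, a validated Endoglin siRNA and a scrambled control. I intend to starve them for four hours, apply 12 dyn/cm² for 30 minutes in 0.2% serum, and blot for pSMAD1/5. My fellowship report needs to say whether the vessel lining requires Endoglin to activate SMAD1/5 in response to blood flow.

Make unstarved cells in 20% serum your main experiment, static controls included. Serum supplies BMP9 and BMP10, and a co-receptor that captures them can look essential when they are scarce. Your medium provides roughly 1–30 pg/mL BMP9, whereas ALK1 responds half-maximally near 50 pg/mL.

Next, add a 24-hour harvest. Expect knockdown to blunt the 30-minute response in 0.2% serum, leave it apparently intact in 20%, and raise pSMAD1/5 after a day in 20%.

1. Keep confluent cells in M199 with 20% fetal calf serum, growth supplement and heparin.
2. Run static, 1 and 30 dyn/cm² slides for both durations. Precede long high-shear runs with an hour at 2.5 dyn/cm², then 30 minutes each at 5, 10 and 20.
3. Retain your starved protocol as a ligand-limited comparison.
4. Compare knockdown with scrambled within each condition.

Report a physiological requirement only if the defect survives in rich medium. These expectations rest on limited HUVEC evidence without confirmation in vessels. Since serum changes many things, check whether adding BMP9 rescues the low-serum defect.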